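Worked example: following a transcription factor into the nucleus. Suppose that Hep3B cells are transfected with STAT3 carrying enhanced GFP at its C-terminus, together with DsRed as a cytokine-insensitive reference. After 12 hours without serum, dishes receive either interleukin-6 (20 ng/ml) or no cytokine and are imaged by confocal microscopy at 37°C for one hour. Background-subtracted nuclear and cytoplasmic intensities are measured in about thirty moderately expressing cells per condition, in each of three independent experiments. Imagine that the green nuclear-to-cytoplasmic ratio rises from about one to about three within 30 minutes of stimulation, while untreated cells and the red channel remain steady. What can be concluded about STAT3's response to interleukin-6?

Interleukin-6 drives STAT3, as reported by its GFP fusion, to accumulate in the nucleus of Hep3B cells within 30 minutes, raising its nuclear-to-cytoplasmic ratio about threefold.

The untreated dishes show that serum starvation, time on the microscope and illumination do not cause the shift. The steady DsRed signal argues against a change in cell shape, focus or general protein distribution. Taking a ratio within each cell allows for differences in expression, and three independent experiments establish that the response is repeatable.

Could the GFP tag be preventing STAT3 from behaving normally? Interleukin-6 signals through gp130 and JAK kinases, which phosphorylate STAT3 on tyrosine 705, producing dimers that build up in the nucleus. A tag that seriously obstructed this process would weaken or abolish the response, and it would be very unlikely to create a cytokine-dependent accumulation on just the timescale expected for this pathway. The tag does sit beside the C-terminal transactivation domain, but any effect on transcription concerns a later step than the movement being measured. It therefore leaves the conclusion intact.

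STAT3 shuttles between the compartments even at rest, so the starting ratio of about one reflects a balance of import and export. Interleukin-6 rapidly shifts that balance towards the nucleus, where the concentration reaches about three times that in the cytoplasm.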